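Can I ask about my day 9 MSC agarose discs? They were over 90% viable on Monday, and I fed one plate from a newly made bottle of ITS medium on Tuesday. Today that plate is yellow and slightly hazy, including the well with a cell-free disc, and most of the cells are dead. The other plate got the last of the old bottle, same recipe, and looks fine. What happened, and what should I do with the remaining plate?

The new bottle is almost certainly contaminated, most likely with bacteria. A cell-free well turning yellow and hazy means something other than your MSCs is growing. A slip during Tuesday's feed could also do it, but the bottle is the first suspect.

Look at the unopened plate under high-power phase contrast for rods, cocci or budding yeast, then discard it as biohazard waste. To confirm the source, incubate a few millilitres of the new medium in a sterile tube at 37°C for two or three days and watch for clouding. Discard the bottle either way, and clean the hood, incubator and water bath.

The remaining plate is probably fine, so keep it going. Make its next feed from unopened basal medium and fresh supplement aliquots, since one of the stocks may be the source. Pass it through a 0.2 µm PES filter, adding any growth factor afterwards from a sterile aliquot. If the feed can wait, incubate a sample overnight first.

Check that plate daily for a week, handle it after your other cultures, and avoid extra antibiotics, which can hide an infection. If it stays clear, use it as planned.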